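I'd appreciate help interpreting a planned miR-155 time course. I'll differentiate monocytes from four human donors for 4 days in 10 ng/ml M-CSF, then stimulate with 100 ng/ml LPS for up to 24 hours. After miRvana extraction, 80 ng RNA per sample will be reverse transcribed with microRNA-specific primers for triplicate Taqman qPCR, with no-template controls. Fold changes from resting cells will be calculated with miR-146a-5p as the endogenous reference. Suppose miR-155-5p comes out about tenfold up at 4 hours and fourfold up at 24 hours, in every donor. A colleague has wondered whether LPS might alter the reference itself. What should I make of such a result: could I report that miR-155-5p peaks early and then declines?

Your reference, miR-146a-5p, is itself induced by LPS through NF-κB and typically accumulates over 24 hours, so your colleague is right. A rise of just 2.5-fold between 4 and 24 hours, about 1.3 cycles, would produce your entire decline with miR-155-5p unchanged. That is quite plausible, and a larger rise would conceal a continuing increase. Agreement between donors doesn't help, because they all share this response.

You could conclude that miR-155-5p is induced, but you cannot report an early peak. Since RNA input is equal, first inspect the raw Ct values for both microRNAs. Then renormalise to two or three small RNAs, such as RNU44 and RNU48, after confirming their stability across your time course.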